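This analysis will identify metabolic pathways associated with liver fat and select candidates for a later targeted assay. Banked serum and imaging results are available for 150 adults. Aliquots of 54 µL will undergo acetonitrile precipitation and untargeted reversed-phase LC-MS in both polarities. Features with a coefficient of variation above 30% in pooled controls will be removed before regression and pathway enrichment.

A pathway ranking built on directly precipitated serum could omit real associations, because weak, erratic features would fail the filter. Hydrophobic metabolites may be especially affected if, as suspected, they are discarded with carrier proteins.

Serum will therefore be adjusted to 1% formic acid ahead of precipitation. Smaller concentrations and post-extraction acidification do not provide the gain. Each aliquot will receive 6 µL of 10% stock, from 54 / (10 − 1). After vortexing and a brief, uniform hold on ice, it will be mixed with 240 µL of cold acetonitrile, chilled for 30 minutes and centrifuged (16,000 × g, 15 minutes, 4 °C).

Because independent confirmation is lacking, a pilot will compare five treated and five untreated pool extractions. Adoption requires higher intensity, more features below 30% and 5% variation, and preserved priority analytes. Signal should improve in either polarity, and precision principally in positive mode.

One preparation will apply to all samples, blanks and controls. Amino acid pathway findings will be validated separately, since acid can lower some of those signals.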